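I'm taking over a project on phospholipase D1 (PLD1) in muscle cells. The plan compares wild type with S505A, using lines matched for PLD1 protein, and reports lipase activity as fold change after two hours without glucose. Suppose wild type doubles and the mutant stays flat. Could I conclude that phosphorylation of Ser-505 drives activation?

Most people would ask whether the mutant is poorly expressed, but the lines are matched for protein.

What bothers me is that I'd be interpreting a failure without showing that anything else still works. An edit can disable several functions, and the one I meant to remove takes all the blame. In a bacterial kinase, replacing tyrosines to prevent phosphorylation probably breaks a subunit contact too, giving a misleading drop in polysaccharide output.

My second loss would be catalysis itself. Fold changes would conceal it, leaving me to overclaim from an unchanging background.

So no, I couldn't. S505A reportedly has no basal activity, though support is slight and the cause unknown. Glutamine keeps the enzyme working, so I'll make S505Q, confirm normal resting activity above empty vector, and report absolute values. At a fresh site, I'd try both residues and decide from resting activity.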